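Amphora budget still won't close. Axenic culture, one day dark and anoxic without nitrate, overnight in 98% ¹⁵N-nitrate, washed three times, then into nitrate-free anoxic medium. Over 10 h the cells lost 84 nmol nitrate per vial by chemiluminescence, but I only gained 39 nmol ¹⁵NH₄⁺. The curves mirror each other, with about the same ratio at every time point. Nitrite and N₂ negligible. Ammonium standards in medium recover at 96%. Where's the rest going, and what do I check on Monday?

Probably nowhere. A day's starvation may have left unlabelled nitrate inside the cells. Chemiluminescence counts both isotopes, so a pool at about 46% ¹⁵N would give your constant ratio, with the rest becoming ¹⁴NH₄⁺.

On Monday, measure total ammonium in leftover samples by OPA or salicylate. A rise near 84 nmol closes the budget. Confirm by measuring the ¹⁵N fraction of nitrate in time-zero cells, then divide your 39 by that.

If total ammonium rose by only 40 or so, check lysed pellets for retained ¹⁵NH₄⁺, then extracted biomass for assimilated ¹⁵N. Your standards in medium wouldn't reveal either.

Next run, grow the cells on ¹⁵N-nitrate for several generations and freeze a time-zero pellet.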